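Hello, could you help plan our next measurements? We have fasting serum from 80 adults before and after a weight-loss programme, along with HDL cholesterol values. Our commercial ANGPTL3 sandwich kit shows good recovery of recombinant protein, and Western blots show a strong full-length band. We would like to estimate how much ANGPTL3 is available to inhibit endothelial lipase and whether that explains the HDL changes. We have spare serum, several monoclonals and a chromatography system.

Measure trimers specifically, because inhibition requires them. Your recombinant protein is probably mostly trimer, but serum appears to contain mainly inactive full-length monomer. A two-epitope kit probably overstates trimers more than twofold, and neither recovery nor denaturing blots would reveal that.

1. Split one N-terminal monoclonal. Biotinylate half for capture and label half for detection. Monomers cannot bind both.
2. Calibrate with wild-type protein confirmed as trimeric by blue native PAGE.
3. Fractionate pooled serum on Superdex 200. Expect one early trimer peak, with a larger, overlapping monomer peak in your kit. Confirm the latter by immunoprecipitation and blue native PAGE.
4. Repeat with separate spikes. Wild type should raise the trimer peak, while monomeric L124A should raise the second total peak and barely affect the trimer signal.
5. Test purified ANGPTL3/8, which could bridge identical antibodies. Correct any cross-reactivity or change clones.
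6. Relate HDL change to trimer change, also reporting total ANGPTL3, the trimer-to-total ratio and ANGPTL3/8.

Monomer predominance rests on few healthy donors, so check the ratio at both visits. Avoid converting concentrations into percentage inhibition.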